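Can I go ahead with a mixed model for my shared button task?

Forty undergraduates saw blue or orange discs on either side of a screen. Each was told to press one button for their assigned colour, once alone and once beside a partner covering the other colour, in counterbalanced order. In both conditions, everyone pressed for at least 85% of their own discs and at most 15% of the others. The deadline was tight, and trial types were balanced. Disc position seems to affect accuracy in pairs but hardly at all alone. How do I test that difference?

Yes, the usual analysis suits these data.

A missing solo effect is misleading when subjects respond to everything, as animals taught only a two-choice task may do. They get every go trial right and every no-go trial wrong, which gives 50% wherever the stimulus appears. Such subjects need to learn withholding before their control means anything.

Your press rates rule that out. With a go response rate H of at least 0.85 and a no-go response rate F of at most 0.15, accuracy, (H + 1 − F)/2, is at least 85%. Your participants already withhold selectively, so no retraining is needed.

1. Score each trial as correct if the participant pressed for their own colour or held back for the other.
2. Code a trial as compatible when the disc appeared on the side assigned to its colour. Keep that coding when the second seat is empty.
3. Report absolute accuracy by compatibility and condition, along with the press rates you already have.
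4. Fit a binomial mixed model with compatibility, condition and their interaction as fixed effects. Include participant intercepts, and add participant slopes and a pair effect if the data support them.
5. Test the interaction directly, since significance in one condition and its absence in the other does not demonstrate a difference.
6. Give each condition's compatibility effect with a confidence interval. Findings on solo effects vary between labs, so check how large an effect your own interval allows before calling it absent.

If the interaction holds, you can conclude that position mattered more with a partner present. To claim that participants represented their partner's actions, you would also need a matched nonsocial condition, such as a salient moving object in the other seat, because a neighbour can act simply as a spatial landmark.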